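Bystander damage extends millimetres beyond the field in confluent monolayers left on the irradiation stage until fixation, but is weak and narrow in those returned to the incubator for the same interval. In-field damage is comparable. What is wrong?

Possibly nothing is wrong with the cells. My best bet is that carrying the dishes stirs the medium, so the incubator set underestimates the undisturbed response. Confluent cells appear to relay and regenerate the signal through ATP release, IP3 and calcium, which can take it millimetres. Mixing probably dilutes the messengers sustaining that relay in the still layer above the cells, while direct damage doesn't depend on them. How much this matters may vary with cell type and timing.

Alternatively, the stage may be adding damage. Cooling, evaporation and CO2 loss can stress cells or slow repair, and dishes left there during other exposures collect scatter.

To separate these, leave two irradiated dishes on the stage, keeping one still and rocking the other just after exposure and every few minutes. Return a third to the incubator, and give each a matching sham. Use equal medium volumes, fix at the same interval and run three sets.

If rocking narrows the zone, mixing is responsible. Keep dishes warm and still, with no medium change, and fix them in place. If they must travel, try about 1% methylcellulose, checking it against stationary dishes. If both stage dishes show wide damage, repeat at a measured 37 °C with lids on and 20 mM HEPES. A zone that then shrinks, or raised damage in the stage shams, implicates the environment, and the incubator result is the one to trust.

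Leave film under a dummy dish for the whole exposure and wait as well, to check that stray dose can't account for the tail.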